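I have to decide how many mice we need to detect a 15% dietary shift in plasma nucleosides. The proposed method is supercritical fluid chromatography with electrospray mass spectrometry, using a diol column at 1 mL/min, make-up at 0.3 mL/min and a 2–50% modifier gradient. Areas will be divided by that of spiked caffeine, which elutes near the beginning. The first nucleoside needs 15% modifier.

The variance I need is that of a ratio whose two halves are recorded under unlike conditions. A baseline that moves for its own reasons gets mistaken for a property of the sample. Tendon researchers meet this when a chemical treatment shortens collagen's starting spacing, making fibrils seem stretchier although they reach the same final spacing.

My baseline is caffeine, and its movement would be random. In CO2-rich eluent, peak areas can jump between injections, probably from spray pulsing, even with make-up flowing and retention times steady. Independent relative errors add in quadrature, so a standard scattering by 17% would turn an analyte's 5% into about 18%. I'd blame the mice, and either order too many or miss the effect.

The gradient has to be settled before the group size. There's no reason to go down to 2% just to hold caffeine, so I'll try 11%, a few points under the first nucleoside. Since the evidence for raising the start is thin, I'll run six injections of spiked plasma extract at each setting and compare standard areas, analyte areas and ratios. If the higher start is quieter, with early peaks resolved and caffeine beyond the solvent front, I'll adopt it and combine its variance with the biological variance to size the groups.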